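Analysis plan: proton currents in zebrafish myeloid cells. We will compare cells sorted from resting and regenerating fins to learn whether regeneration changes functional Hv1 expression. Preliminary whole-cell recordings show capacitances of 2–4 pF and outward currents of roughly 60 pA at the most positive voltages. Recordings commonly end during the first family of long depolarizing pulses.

The primary outcome will be leak-corrected ramp current near +145 mV, divided by capacitance. Reversal potential and amplitude at moderate voltages will not determine inclusion. Leak biases such small tails, and these criteria would selectively remove low-expressing cells.

Using strongly buffered, impermeant-ion solutions (pH 6.2 inside, 7.4 outside), we will hold at −80 mV and run two-second ramps from −60 to +150 mV every 15 seconds. For every sweep, we will fit I = aV + b between −60 and −30 mV and subtract it throughout. Three stable sweeps will be averaged.

Identity will rest on reversible suppression and rising threshold at bath pH 6.4, 6.2 and 5.7, followed by inhibition with 200 µM ClGBI. Noise and drift limits will be fixed from pilot recordings. Stable cells with no current above subtraction error will be reported as below detection.

These settings come from mouse cells, so we will first check ClGBI sensitivity and confirm that the fitted segment is linear and subthreshold. Because ramps are not at steady state, group differences could also reflect gating.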